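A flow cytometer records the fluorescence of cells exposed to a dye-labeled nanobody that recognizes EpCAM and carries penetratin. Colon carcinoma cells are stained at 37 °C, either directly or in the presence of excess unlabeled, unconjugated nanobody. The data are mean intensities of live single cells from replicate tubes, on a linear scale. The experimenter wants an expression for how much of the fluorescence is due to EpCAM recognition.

Begin with what makes a cell bright. Let S be receptor-dependent signal, N be autofluorescence plus nonspecific signal that survives competition, and D be nonspecific signal that competition removes. D must be allowed for because plain nanobody can lessen a penetratin conjugate's association with receptor-negative cells.

If the competitor suppresses a fraction f of receptor binding, the unblocked and blocked readings are:

P = S + D + N

Pb = (1 − f)S + N

Hence P − Pb = fS + D. The term D pushes this above S, while incomplete competition pulls it below, so the familiar difference is no guaranteed bound. Saturating the competitor does not eliminate D from it, and cell-free controls cannot measure a term that requires cells.

To isolate D, remove the receptor. An EpCAM knockout with the same background gives:

K = D + N

Kb = N

Therefore (P − Pb) − (K − Kb) = fS, which equals S when competition is complete.

In practice, stain all four groups with equal cell numbers, concentrations, times and temperatures, and acquire them at identical settings. To distinguish surface from internalized probe, include cold acid-washed aliquots and use a pH-insensitive dye. Calculate the expression above, add the four variances of the independent means to obtain its variance, and divide the estimate by autofluorescence-corrected P for the specific fraction.

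The model also supplies a check, since Pb − Kb = (1 − f)S should be near zero. If Pb is higher, competition is incomplete or the backgrounds differ. Titrate competitor on both lines and treat the answer as approximate. Labeled nanobody without peptide should show almost complete blocking and negligible knockout staining.

When K equals Kb, ordinary subtraction is recovered. Without K and Kb, only "blockable fluorescence" can be reported. Experimental support is thin and the correction is unvalidated, so measure D afresh for each peptide, stereoisomer and temperature.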